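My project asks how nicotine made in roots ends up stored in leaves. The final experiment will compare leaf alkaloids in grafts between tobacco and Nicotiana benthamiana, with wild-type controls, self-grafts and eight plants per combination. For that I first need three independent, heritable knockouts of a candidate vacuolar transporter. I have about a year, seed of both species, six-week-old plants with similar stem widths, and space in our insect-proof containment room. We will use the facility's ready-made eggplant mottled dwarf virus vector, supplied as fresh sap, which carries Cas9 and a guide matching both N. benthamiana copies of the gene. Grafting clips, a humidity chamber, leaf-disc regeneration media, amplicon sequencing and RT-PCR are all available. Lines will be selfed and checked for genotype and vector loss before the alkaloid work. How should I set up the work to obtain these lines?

The vector already comes as infectious sap, and N. benthamiana should be susceptible to rubbing it on, so I see no need to deliver it through a graft. The matched stems and clips belong to the later alkaloid experiment. My plants are a little old for inoculation, but their young leaves should still serve, and I have seed if infection fails.

Inheritance is the real constraint. This rhabdovirus should spread Cas9 and the guide through leaves, but it is unlikely to reach the germline efficiently. A heavily edited plant could therefore give entirely wild-type seed. Regenerating shoots from systemically infected leaves gets around that, and I already have the media.

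Could something look like a knockout without being one? A chimeric shoot, or one still being edited by the virus, could give strong mutant reads without transmitting those alleles. Sequencing the selfed progeny and testing them by RT-PCR will settle that, so my planned checks are enough. An intact second copy or an in-frame deletion could preserve transport, but amplicon reads assigned to each copy will reveal both. Three shoots from one callus could be a single event, whereas shoots from different inoculated plants cannot be. Tissue culture could itself alter alkaloid levels, but the same accidental effect in three independent lines is unlikely.

I expect infection to take two to three weeks, regeneration and rooting about three months, and seed production another two or three. These are rough estimates, but they should leave room for one more generation if alleles are still segregating.

I will go ahead with sap inoculation of several N. benthamiana plants in containment, confirm infection and editing in the upper leaves, and regenerate from those leaves without selection. Then I will self shoots with frameshifts in both copies and keep three lines from different source plants whose progeny are virus-free and have all four alleles disrupted.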